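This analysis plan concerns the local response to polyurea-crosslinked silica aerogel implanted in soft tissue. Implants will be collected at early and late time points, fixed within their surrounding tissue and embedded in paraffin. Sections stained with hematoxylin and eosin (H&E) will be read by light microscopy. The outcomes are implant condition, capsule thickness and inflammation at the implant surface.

Most laboratories would begin with Superfrost, silane or poly-L-lysine slides. Although the aerogel withstands processing and microtomy, it readily comes off all three early in staining. The resulting hole resembles resorption or a cyst, and adherent cells may be lost too, understating inflammation. We will therefore use **egg albumin-coated glass**, which can hold the material through H&E and coverslipping.

1. At collection, we will document each implant's presence, dimensions and condition, so that preparation losses can be recognized.
2. The histology request will name egg albumin explicitly. Polymethylmethacrylate embedding with plastic slides also preserves the implant, but we will avoid it because the plastic's refractive index degrades the image.
3. We will section at 5 µm and take extras, since the hard material may not slice evenly at first.
4. One pilot section and one section of unimplanted aerogel will precede the batch. Both will be examined before dewaxing and after coverslipping. Absence at the first examination suggests a cutting or transfer problem, while disappearance between examinations indicates failed adhesion.
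5. Any block whose slides show a hole will be recut onto albumin. Failing that, we will score the surrounding tissue and list the implant area and any disrupted interface as not assessable. A hole alone will never count as degradation.
6. The reader will be told the coating and given the unimplanted control for comparing stain uptake, striations, dark patches and uneven focus. Surface contact will not be reported as pore ingrowth, because light microscopy cannot resolve nanometer-scale pores.

Support for albumin is thin and its failure rate is unknown, so the batch will proceed only once the pilot confirms retention. Any extension to immunostaining, frozen sections or another formulation will require a separate pilot.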